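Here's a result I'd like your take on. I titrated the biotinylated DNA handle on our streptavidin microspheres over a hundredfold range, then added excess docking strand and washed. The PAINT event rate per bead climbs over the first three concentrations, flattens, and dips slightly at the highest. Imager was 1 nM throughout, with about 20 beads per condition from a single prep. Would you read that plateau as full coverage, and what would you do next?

Not as full coverage. At best it shows that the sites imagers can reach have leveled off. Streptavidin beads coated this way can saturate at only 100 to 1,000 accessible sites per 1 µm bead, far below nominal capacity, though this may vary by product. Estimate yours as the whole-bead event rate divided by (on-rate × imager concentration). At 1 nM and a typical 10⁶ per molar per second, one event per second means about 1,000 sites.

Your event counting could also be saturating, since overlapping blinks get merged or rejected, which can produce both a plateau and a dip. Reimage the top three conditions and one from the rising part at 500 pM and 100 pM for 30 minutes, going lower if blinks still overlap. Include beads without handle for background.

- If the plateau becomes a continued rise, you were undercounting. Work where the event rate is proportional to imager concentration.
- If the plateau holds in that range, accessible docking sites have leveled off, and more handle is unlikely to help. Coat at about twice the concentration where it begins.
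- If the dip persists, leftover free handle may be soaking up docking strand, so wash three times before adding it. Crowding could also reduce access.

I wouldn't interpret a slight dip from one prep, since those 20 beads aren't independent coating replicates. Repeat with three preps, keeping the bead amount fixed and randomizing imaging order.

For an independent check, measure a fluorescent docking strand on the beads by flow cytometry. A plateau at the same handle concentration would show that loading has saturated too, but that signal includes strands imagers can't reach.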